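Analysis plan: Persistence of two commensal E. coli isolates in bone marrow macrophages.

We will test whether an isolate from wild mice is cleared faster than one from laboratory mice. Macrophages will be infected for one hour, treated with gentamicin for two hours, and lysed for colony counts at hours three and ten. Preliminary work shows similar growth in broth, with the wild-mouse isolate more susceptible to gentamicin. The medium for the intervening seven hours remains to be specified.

The primary outcome, ten-hour count divided by three-hour count, will come from wells washed three times after the kill and then kept entirely antibiotic-free. Even low maintenance doses enter macrophages and could make the more susceptible isolate appear to be cleared faster, despite identical treatment.

Supernatants will be plated at hours three, six, eight and ten. If pilot counts per well are substantial relative to lysates, we will strengthen washing, replace medium periodically or shorten incubation. Should maintenance drug prove unavoidable, drug-free wells will run alongside, and differences seen only with drug will not be attributed to macrophages.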